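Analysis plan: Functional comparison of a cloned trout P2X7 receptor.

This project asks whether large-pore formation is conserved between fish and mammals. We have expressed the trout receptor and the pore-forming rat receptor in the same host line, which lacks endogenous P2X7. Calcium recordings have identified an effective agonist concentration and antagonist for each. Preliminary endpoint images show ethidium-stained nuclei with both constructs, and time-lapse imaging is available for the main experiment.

The primary criterion will be antagonist-sensitive uptake of both ethidium and the larger dye TO-PRO-3. Ethidium counts cannot establish conservation, because a receptor conferring narrower permeability could eventually label as many cells as the rat receptor does.

Each construct will be tested with each dye under vehicle, agonist, and agonist plus antagonist. Frames will be acquired a few seconds apart for at least 20 minutes, with temperature and pH matched. After detaching cells are removed from the analysis, positivity will be defined per dye as fluorescence above the vehicle mean + 3 SD. We will report percent positive and time to first uptake, so that similar endpoints cannot mask delayed entry.

Runs in which the rat construct excludes TO-PRO-3 will be treated as assay failures. If only the trout construct excludes it, we will increase stimulus duration or strength. Continued exclusion will be classified as ethidium permeability with no large pore detectable under the tested conditions. We will not infer an exact size cutoff, since the dyes also differ in charge.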